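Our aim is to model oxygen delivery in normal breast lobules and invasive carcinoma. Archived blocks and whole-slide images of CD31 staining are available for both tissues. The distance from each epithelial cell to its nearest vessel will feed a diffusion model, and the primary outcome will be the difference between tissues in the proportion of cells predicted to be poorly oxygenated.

Most capillaries in normal lobules can stain for CD36 yet lack detectable CD31 and von Willebrand factor, while carcinoma vessels are predominantly CD31-positive and CD36-negative. CD31 maps could therefore lengthen normal distances and make healthy lobules appear hypoxic.

We will stain new sections for both CD31 and CD36 and measure distances to vessels bearing either, after removing adipocytes. As this pattern is not consistently reported across laboratories, a pilot will establish how common CD36-only structures are and validate them by luminal red cells, surrounding laminin and continuity with CD31-positive vessels.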